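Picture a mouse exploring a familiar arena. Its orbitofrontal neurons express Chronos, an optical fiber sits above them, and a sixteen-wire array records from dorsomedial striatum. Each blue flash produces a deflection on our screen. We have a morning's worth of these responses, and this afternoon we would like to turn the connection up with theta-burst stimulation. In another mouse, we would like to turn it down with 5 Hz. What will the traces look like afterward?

They will probably look much as they do now. Slice physiology tells you to answer "bigger, then smaller," and slice rules do hold in some awake preparations. Here, that answer can be wrong by nearly the entire predicted change. Reversing your prediction won't rescue it, because both protocols leave responses near control levels. What strongly depresses this pathway is five minutes at 60 Hz.

The evidence is narrow, covers tens of minutes, and sits among mixed results from other labs. You must therefore find out what your own preparation does.

First, give 15 ms test pulses at 0.2 Hz, having set the power for reliable responses, usually 8 to 30 mW. Record for 30 minutes before induction and 30 after.

Second, compare several protocols that your opsin can follow, and include mice that get only test pulses for the same duration. This is the step that matters most. Responses drift, and without those mice you could mistake drift for plasticity.

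Third, measure peak-to-peak amplitude in the 100 ms following each pulse. Keep wires where, during baseline, it significantly exceeds the amplitude in the preceding 100 ms.

Fourth, for every minute, compute 100 × amplitude / mean baseline amplitude. Plasticity is the stimulated group's change minus the control group's change.

Fifth, average the wires within each mouse, and give a confidence interval across mice. Counting correlated wires separately can make a trivial difference look convincing.

Now suppose nothing happens. Show that the response could have moved, using sustained 60 Hz for depression or intraperitoneal cocaine at 20 mg/kg for acute enhancement. Confirm that light evokes spikes. Track movement too, since mice speed up during 60 Hz and slow down afterward. And if the trace does change, remember that a field potential cannot tell you whether the synapses or cortical excitability changed.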